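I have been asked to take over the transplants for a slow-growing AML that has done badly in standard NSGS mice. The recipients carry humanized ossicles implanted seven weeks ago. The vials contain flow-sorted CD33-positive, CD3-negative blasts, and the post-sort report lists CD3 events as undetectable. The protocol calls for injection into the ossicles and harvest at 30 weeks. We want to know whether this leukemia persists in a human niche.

Direct ossicle injection is the usual way to avoid homing losses, and its weakness is that T cells in unsorted AML can escape a brief OKT3 treatment there. With a sluggish leukemia, graft-versus-host disease can then arrive before the graft does. If I had bulk leukocytes and only that antibody, I would use the tail vein.

These vials, however, hold sorted blasts with no detectable CD3 cells. The T cells have already been physically removed, so the cause of that problem is absent. I will inject the ossicles as written.

I will weigh and inspect the animals regularly and stain monthly bleeds for human CD45, CD33, CD34, CD14 and CD3. At week 30, or a humane endpoint, I will examine each ossicle and the mouse marrow separately, whatever the blood shows. I will call engraftment at 1% human cells with leukemia markers and confirm the patient's mutations.

Reports on delivery route are few and vary between labs, so the routine CD3 stain will serve as my own check.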